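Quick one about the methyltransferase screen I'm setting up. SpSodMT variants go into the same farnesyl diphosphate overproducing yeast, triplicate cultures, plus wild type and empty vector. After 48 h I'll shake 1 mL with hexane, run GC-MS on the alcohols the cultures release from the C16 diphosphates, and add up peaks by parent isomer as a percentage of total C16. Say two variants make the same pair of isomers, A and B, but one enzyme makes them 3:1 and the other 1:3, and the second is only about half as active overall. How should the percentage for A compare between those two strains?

You're measuring alcohols one step removed from the enzyme's products, so the yeast gets a say. Its phosphatases might hydrolyse one diphosphate faster than the other, or one alcohol might be lost or rearranged more readily. That could shift the absolute percentages, but both strains make the same two compounds in the same host, so any such preference should act on both in the same direction.

Suppose, for illustration, that A is recovered twice as efficiently as B. Your 3:1 enzyme would read 6:1, or 86% A, and your 1:3 enzyme would read 2:3, or 40% A. If B were favoured twofold, you'd get 60% and 14%. Either way the gap stays large, and the A:B ratios still differ ninefold. To erase it, the relative recovery would itself have to differ ninefold between the strains, and a mere twofold change in product flux gives no reason to expect that.

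The lower activity also drops out, because you're dividing by each culture's own total C16. It just makes the second strain's peaks smaller overall. Summing by parent isomer takes care of one diphosphate giving several alcohols.

So A should be clearly higher in the first strain, at roughly 75% versus 25% if recovery is similar, with the second making about half as much total C16. That difference should stand well clear of the scatter in triplicates, and you can read it as a real switch in selectivity.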